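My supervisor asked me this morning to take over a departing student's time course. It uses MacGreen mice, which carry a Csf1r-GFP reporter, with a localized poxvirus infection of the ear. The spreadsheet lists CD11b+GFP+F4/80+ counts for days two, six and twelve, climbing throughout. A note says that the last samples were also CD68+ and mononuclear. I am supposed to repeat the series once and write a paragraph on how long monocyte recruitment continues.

Before interpreting that curve, I have to know whether it follows one cell type. Monocytes could account for its beginning and Ly6G+ cells for its end. Those cells can arrive late with every feature recorded here, although they are unlikely to be monocyte progeny. An identical repeat would just reproduce the ambiguity.

So each harvest gets anti-Ly6C and anti-Ly6G, specifically 1A8, given that RB6-8C5 reacts with both. I will discard doublets and anything bearing CD19, CD90 or NK1.1, then draw separate curves for the Ly6C+Ly6G− and Ly6C+Ly6G+ portions of the CD11b+ gate. GFP, F4/80 and CD68 come afterward, with fluorescence-minus-one thresholds. Whatever percentage lacks Ly6G is the most I can assign to monocytes/macrophages.

Day twelve matters most, since the error could be greatest there. I will request a separate CX3CR1-GFP group for that day to see whether any Ly6G+ cells lack the reporter.

The evidence for this switch is narrow, so I should not assume it happens here. My paragraph can wait for the two curves.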